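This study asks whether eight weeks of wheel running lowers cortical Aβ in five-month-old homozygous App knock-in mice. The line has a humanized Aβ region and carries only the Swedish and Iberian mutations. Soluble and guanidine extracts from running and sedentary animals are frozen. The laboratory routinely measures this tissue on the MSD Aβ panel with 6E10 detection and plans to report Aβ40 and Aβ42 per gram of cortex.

Assay choice: A substitution within an antibody's epitope, such as Arctic within that of 4G8, can make sample peptide respond differently from the calibrator. That would justify comparing kits on real extracts and questioning absolute values. The Swedish and Iberian mutations, however, lie outside Aβ40 and Aβ42. They alter cleavage, and the peptides released have the normal human sequence. We will therefore use the established 6E10 kit with its supplied calibrators.

Measurement: Samples will be run in duplicate at our usual dilutions, with groups balanced across plates and the operator blinded. Standards will contain the same guanidine concentration as the diluted samples. Each plate will carry a pooled control, and samples outside the quantifiable range will be rerun at an adjusted dilution where possible.

Analysis: Concentrations will be read from the standard curve, multiplied by dilution and extract volume, and divided by tissue mass. We will compare log concentrations between groups with Welch's t-test, taking guanidine-extracted Aβ42 as the primary outcome. Fold changes, confidence intervals and Aβ42/Aβ40 will be reported.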